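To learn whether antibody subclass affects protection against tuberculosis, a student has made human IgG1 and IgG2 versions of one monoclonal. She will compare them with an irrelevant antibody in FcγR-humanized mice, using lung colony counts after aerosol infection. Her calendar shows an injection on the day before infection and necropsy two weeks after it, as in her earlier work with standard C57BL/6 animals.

The detail that matters is that her necropsy date came from wild-type mice, while her recipients have human Fcγ receptors.

**1. Why could that blur the subclass comparison?**

Even untreated, these mice can hold fewer lung bacteria than wild-type animals at two weeks, drawing level at around four. Starting from a low baseline, both subclasses might push counts toward the detection limit and look alike.

**2. What should her calendar say instead?**

It should show necropsy near day 21, with intraperitoneal injections on days −1 and 10. A reasonable starting dose is 50 μg each time. The second injection sustains exposure, and the experiment ends before anti-human IgG is expected to rise at four to five weeks.

**3. How can she confirm that the date suits her animals?**

Three weeks is a default with narrow support. She can infect untreated mice of both lines together and count seven or eight of each at weeks two, three and four. She should take the earliest week when humanized burdens are near wild-type levels and comfortably measurable.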